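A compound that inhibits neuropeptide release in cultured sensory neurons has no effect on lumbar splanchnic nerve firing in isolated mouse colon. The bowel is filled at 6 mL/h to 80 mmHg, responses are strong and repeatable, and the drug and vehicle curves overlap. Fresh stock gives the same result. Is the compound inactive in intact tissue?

Not necessarily. That roughly 100-second ramp evokes firing with no detectable substance P component, so a working inhibitor can look inactive. Run two 0-40 mmHg reference ramps at 1 mL/h, apply drug or vehicle, then fill at the same rate to 120 mmHg over about 10 minutes. Express firing above rest as a percentage of the second reference ramp's peak increase. Roughly a third of this prolonged response depends on peptide signalling. The evidence is limited, so confirm that 10 µM aprepitant, an NK1 antagonist, reduces it before trusting a negative result.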